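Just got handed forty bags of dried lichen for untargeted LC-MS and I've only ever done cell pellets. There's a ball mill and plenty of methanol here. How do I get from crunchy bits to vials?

I'd mill it dry and extract in methanol, trying a few samples first.

1. Pick off bark and moss, then freeze-dry or desiccate overnight.
2. Mill at 25 to 30 Hz for 1 to 2 minutes, prechilling in liquid nitrogen if it stays fibrous.
3. Weigh 20 mg powder into a clean tube, without beads. Steel beads scratch plastic milling tubes, so solvent added there can extract contaminants that suppress signals.
4. Add 1 mL methanol with internal standard. Include empty-tube blanks, milled and transferred like samples.
5. Vortex, sonicate cold for 15 minutes, and centrifuge at 15,000 g for 10 minutes.
6. Filter through 0.2 µm PTFE and pool aliquots for a QC.
7. Test 1:10 and 1:100 dilutions, since lichen compounds easily overload. Prioritize negative mode.

Run promptly or store at −80 °C, because methanol slowly cleaves depsides. Acetone is better if those or usnic acid are your focus, while 80% methanol suits polar metabolites.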